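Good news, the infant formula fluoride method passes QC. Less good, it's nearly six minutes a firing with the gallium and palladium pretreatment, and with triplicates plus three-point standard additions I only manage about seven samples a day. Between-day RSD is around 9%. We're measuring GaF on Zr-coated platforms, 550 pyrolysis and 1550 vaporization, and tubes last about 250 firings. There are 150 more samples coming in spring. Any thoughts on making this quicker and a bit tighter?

Your biggest gain is to replace standard additions on every sample with one matrix-matched calibration. Compare the addition slopes you already have, within each day. If they agree to about 10%, calibrate in a pooled low-fluoride formula, allowing for its native fluoride. Soy and hydrolysed products may need their own curves. Confirm this on about ten samples by both approaches before spring.

Before that validation, try vaporizing near 1300 °C. GaF usually forms efficiently there, while extra heat increases calcium suppression and phosphate overlap, and formula is rich in both minerals. Standard additions can't correct the overlap. The benefit in formula needs checking, so compare slopes, spectra and control results at both temperatures, and switch if matrix effects shrink with enough signal left.

Then move to duplicates, with a third firing only when they disagree. In an 80-firing day, allowing 25 to 30 for calibration, blanks, controls and spikes, you should manage about 25 samples. That makes six or seven days and two or three tubes for all 150. If the slopes vary too much, a single addition in duplicate still roughly doubles your throughput.

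For precision, I'd suspect tube ageing first, so plot your control against firing number. Run it every ten samples, recalibrate when it drifts, and recoat or replace the tube before it deteriorates. If there's no trend, look at preparation: reconstitute by weight and remix just before injection, because formula separates in the cups. Getting to 5 to 7% is a reasonable aim.

I'd leave the pyrolysis and pretreatment alone, since they pass QC and changing them means more revalidation for a small saving.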